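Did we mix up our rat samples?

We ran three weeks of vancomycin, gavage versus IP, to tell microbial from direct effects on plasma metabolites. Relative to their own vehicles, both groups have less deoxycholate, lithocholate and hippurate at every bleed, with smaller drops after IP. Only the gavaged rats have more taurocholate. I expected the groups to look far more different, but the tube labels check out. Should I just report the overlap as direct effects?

Best answer: No, and you don't need a mix-up to explain this. Repeated IP vancomycin can mimic oral dosing on these markers, even though it mostly exits through the kidneys.

Hippurate tends to drop whichever way antibiotics are given. Taurocholate and other taurine-conjugated primaries are more selective, rising with gut exposure, but a missing rise doesn't clear your IP group.

Cluster the drug-versus-vehicle t-values. If IP sits with gavage, your persistent secondary bile acid losses mean you shouldn't subtract it or label the overlap direct. How the drug would reach the gut is unconfirmed, so measure fecal vancomycin and microbiota in both groups.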